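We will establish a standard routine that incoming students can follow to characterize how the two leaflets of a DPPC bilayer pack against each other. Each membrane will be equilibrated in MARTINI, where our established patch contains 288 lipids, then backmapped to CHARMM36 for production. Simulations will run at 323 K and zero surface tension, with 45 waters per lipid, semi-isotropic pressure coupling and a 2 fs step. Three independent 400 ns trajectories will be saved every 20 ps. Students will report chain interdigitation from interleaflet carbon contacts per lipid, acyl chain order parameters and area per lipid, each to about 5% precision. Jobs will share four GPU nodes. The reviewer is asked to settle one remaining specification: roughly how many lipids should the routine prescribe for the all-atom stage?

Keeping 288 lipids would be convenient, since backmapping preserves the count, but I should see what that costs. Each DPPC with 45 waters is 265 atoms, giving about 76,000 atoms for 288 lipids, 34,000 for 128 and 19,000 for 72. Every student needs 1.2 µs on shared nodes, whereas a smaller MARTINI patch is cheap to prepare.

Does precision require the large patch? With typical values of 0.63 nm² per lipid and 230 mN/m for the area modulus, 128 lipids cover 40 nm² and fluctuate in area by about 2.2%. If I discard 50 ns per run and assume a 10 ns correlation time, I have about 50 independent samples and a 0.3% standard error. Order parameters generally converge at least as readily. I know less about the contacts, but their patch average would have to fluctuate by about 18% to push a 95% interval beyond 5%. That seems unlikely across 64 fluid lipids per leaflet.

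Those estimates leave out systematic size effects. A small box suppresses long undulations, which would matter if I measured interdigitation from overlapping density profiles. Carbon contacts are local, however, and the leaflets undulate together. Chain packing correlations extend roughly a nanometre or two, against a box width of 6.3 nm. Proximity to the 314 K transition could lengthen them, but at 323 K DPPC is fluid, and nobody is measuring phase behaviour, diffusion or bending.

Could I go down to 72? It would probably work, but the 4.8 nm box leaves less margin, and GPUs tend to be used less efficiently on such small systems. Going from 288 to 128 already captures most of the available saving.

I am confident in prescribing about 128 lipids, 64 per leaflet, built at that size in MARTINI and then backmapped, for roughly half the production cost.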